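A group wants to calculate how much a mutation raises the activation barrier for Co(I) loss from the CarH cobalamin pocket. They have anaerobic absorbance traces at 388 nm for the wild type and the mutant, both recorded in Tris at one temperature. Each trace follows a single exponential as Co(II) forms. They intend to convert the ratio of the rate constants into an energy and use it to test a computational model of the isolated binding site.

Remeasure both proteins after thorough exchange into phosphate, alongside otherwise matched Tris samples, before calculating any energy. CarH loses Co(I) faster in Tris. If the routes are parallel and first order, d[Co(I)]/dt = −(k₀ + kᵦ)[Co(I)], where kᵦ is the buffer's contribution. Absorbance then follows A∞ + ΔA·exp(−kt), with k = k₀ + kᵦ, so a perfect fit cannot separate the terms. Nor does kᵦ cancel in ΔΔG‡ = RT·ln(k_wild-type/k_mutant). Calculate this within each buffer, since disagreement reveals buffer dependence. Prefer the phosphate result, but label it apparent, because phosphate is only presumed more inert.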